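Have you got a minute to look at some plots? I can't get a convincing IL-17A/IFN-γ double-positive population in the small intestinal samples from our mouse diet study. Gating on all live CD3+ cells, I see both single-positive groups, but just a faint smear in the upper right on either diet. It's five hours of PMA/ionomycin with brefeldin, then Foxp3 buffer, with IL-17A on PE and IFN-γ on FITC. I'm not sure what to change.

I'd change the gating first. I can't see the plots here, but a faint smear is plausible for healthy small intestine. Double producers are usually uncommon, and a total CD3 gate buries them among cells that make only IFN-γ or neither cytokine. Having both single-positive groups tells you the stimulation basically works.

I'd work through it in this order:

1. Regate your existing files. If your markers allow, separate CD4, CD8 and γδ cells, then ask what fraction of the IL-17A+ cells in each makes IFN-γ. Next time, include RORγt and T-bet, and aim for a few thousand IL-17A+ events.

2. Check that the smear is real. Gut autofluorescence and FITC spillover into PE can both land there. Exclude doublets, check compensation, and compare with an unstimulated well and stimulated fluorescence-minus-one controls. A diagonal that persists without stimulation is probably background.

3. Move IFN-γ to a brighter dye. Double producers can be dimmer for IFN-γ than CD8 cells, so FITC may lose them. A titrated APC or BV421 conjugate is the first thing I'd buy.

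4. Compare fixatives on a split sample. Foxp3 buffer can reduce cytokine signal, so try formaldehyde fixation with saponin permeabilization. If you need transcription factors, test a brief 2% formaldehyde prefix before the Foxp3 kit.

5. Try a second stimulus. Gut RORγt+ γδ cells make little IFN-γ with PMA/ionomycin alone, and IL-23 tends to bring out their double producers better than IL-12. Prime with IL-23 (40 ng/mL) for three hours without a transport inhibitor, then add PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL) for 3.5 hours. Report this separately, since it measures what the cells can be induced to make.

For the next run, one spare gut split between fixatives and stimuli, stained with the brighter antibody, covers most of this. Cells from a colitic mouse make a useful positive control if a colleague has some. If that control shows clear double positives and yours remain scarce, report them as low on both diets and compare the single producers.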